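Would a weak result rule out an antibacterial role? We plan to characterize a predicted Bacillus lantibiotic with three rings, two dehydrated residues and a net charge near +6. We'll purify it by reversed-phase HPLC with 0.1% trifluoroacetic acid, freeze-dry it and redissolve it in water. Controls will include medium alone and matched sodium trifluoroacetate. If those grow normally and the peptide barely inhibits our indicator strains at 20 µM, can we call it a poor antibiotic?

Best answer: Your control tests a leftover from purification in the absence of the compound it accompanies. Any control of that design shows whether the leftover acts on the cells by itself. It cannot show whether the compound performs differently in its presence. This is especially relevant to highly charged compounds, whose counterions stay with them through drying.

In your case, the peptide goes into every test well as its trifluoroacetate salt. The cationic lantibiotic epilancin 15X looks much less potent in that form, even at trifluoroacetate levels that leave bacteria unaffected. The cause is unknown and your peptide may behave differently, but you could have flawless controls and still abandon an effective molecule. For now, you could conclude only that this preparation is weak against these strains.

To go further, keep a small portion as it is and exchange the remainder. Dissolve it in 2 mM HCl, snap-freeze it and lyophilize to dryness, completing at least three cycles before making the water stock. Confirm the intact mass, and check trifluoroacetate removal by ion chromatography. Then quantify both portions and assay them together in replicate at equal molar concentrations. Call the peptide weak only if the exchanged portion is weak too.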